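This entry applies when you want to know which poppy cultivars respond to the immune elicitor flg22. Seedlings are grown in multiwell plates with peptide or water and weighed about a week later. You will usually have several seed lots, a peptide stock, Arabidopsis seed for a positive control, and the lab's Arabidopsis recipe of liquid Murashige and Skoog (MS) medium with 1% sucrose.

A quick run with that recipe could label responsive cultivars insensitive. Sucrose can mask growth inhibition in poppy while Arabidopsis still responds, so the positive control vouches only for the peptide.

1. Germinate for two to five days on solid MS. Sucrose is acceptable at this stage.
2. Pilot 0% and 1% sucrose, each with water and 5 µM flg22. Match MS strength and medium replacement, because the evidence for sugar as the cause is limited.
3. Treat in sucrose-free MS with vitamins, pH 5.7, once the pilot confirms healthy controls and repeatable inhibition. This choice matters most.
4. Grow in 500 µL per well for five to seven days at 23–25 °C under 16-hour days, so that weight differences can develop.
5. Weigh at least eight seedlings per treatment and repeat independently, since treated poppies may be only about a quarter lighter.
6. Calculate 100 × (1 − mean treated weight / mean mock weight) for each cultivar, medium and run, because baseline growth varies.
7. Check the reactive oxygen burst before recording insensitivity, because weight alone can miss a response.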